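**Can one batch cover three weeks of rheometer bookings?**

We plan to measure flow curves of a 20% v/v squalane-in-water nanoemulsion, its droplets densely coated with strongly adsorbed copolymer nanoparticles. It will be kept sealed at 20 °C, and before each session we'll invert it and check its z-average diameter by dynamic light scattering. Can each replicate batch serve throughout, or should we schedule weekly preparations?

**Best answer**

Most people would ask about droplets merging, but your dense, firmly attached coating guards against that.

What caught my eye was one average vouching for a whole population over weeks, since a distribution can change while its average holds still. With slightly water-soluble oils such as n-dodecane, the z-average can indeed stay flat while droplets grow and their sizes spread. Nobody knows why, but there must first be growth to overlook.

That growth, Ostwald ripening, requires oil to travel through the water from small droplets to large ones. Squalane is so insoluble that very little will travel in three weeks at 20 °C. Make each replicate batch once, use it for all your bookings, and keep the routine size check as planned.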